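Material that hasn't been stabilised goes on changing between preparation and use.

An enzyme adds two hydroxyl groups to arginine, but the product can shed one after the enzyme has been removed. Late analysis finds too little product, along with an apparent intermediate that is possibly just debris.

Neutrophils, short-lived white cells, begin dying within hours in refrigerated cattle blood. An evening assay therefore finds weaker cells than the animal had that morning. Both measurements partly record the delay.

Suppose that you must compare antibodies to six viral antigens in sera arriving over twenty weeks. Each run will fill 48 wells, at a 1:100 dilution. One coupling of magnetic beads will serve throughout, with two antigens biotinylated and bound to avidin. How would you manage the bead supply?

Again something perishable must wait, with time to lose its original form.

| Case | What waits | False impression |
|---|---|---|
| Enzyme | Product | Possibly, an unselective enzyme |
| Blood | Neutrophils | Weak defences |
| Beads | Attached antigen | Changing antibody levels |

Weeks at 4°C can shift bead signals either way, especially for biotinylated antigens, probably through protein instability.

Prompt analysis solves the other cases, but this batch has to last. Fortunately, coupled beads, even avidin-captured ones, survive one freeze-thaw in ordinary storage buffer. As soon as they are blocked, freeze single-run aliquots at −80°C. Allow 48 wells × 500 beads plus 25%, or 30,000 per region. Check thawed against refrigerated beads after a day, and since long-term evidence is limited, follow each antigen with control serum on every plate.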